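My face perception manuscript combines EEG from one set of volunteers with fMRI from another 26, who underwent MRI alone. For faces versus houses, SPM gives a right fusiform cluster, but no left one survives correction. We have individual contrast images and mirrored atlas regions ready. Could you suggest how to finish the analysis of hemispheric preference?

You can work directly from your existing contrasts. When people wear EEG equipment inside the scanner, it can lower local intensity until SPM masks out real cortex, and coverage must be restored before a blank area is interpreted. Your imaging volunteers had MRI alone, which rules out that cause.

For each volunteer, take the mean faces-minus-houses estimate in both fusiform regions and calculate right minus left. Test these differences against zero and give the confidence interval. Base the claim on that test, since separate significance thresholds do not compare hemispheres.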